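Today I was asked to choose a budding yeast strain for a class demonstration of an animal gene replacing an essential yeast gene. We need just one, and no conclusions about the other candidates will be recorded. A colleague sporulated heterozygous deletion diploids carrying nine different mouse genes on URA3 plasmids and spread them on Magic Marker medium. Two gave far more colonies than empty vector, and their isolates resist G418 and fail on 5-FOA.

Do I need the dissection microscope? I would if I were declaring the other seven unable to complement, since selection plates can miss real rescue that tetrads reveal. But I need only one working strain, and an overlooked candidate costs me nothing.

Both positives show a clear excess and depend on their plasmids, so I will freeze the better grower. Reports on this assay's reliability vary between labs, so I will check my chosen isolate again on 5-FOA before class. The remaining tubes can go back labeled "not tested by dissection."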